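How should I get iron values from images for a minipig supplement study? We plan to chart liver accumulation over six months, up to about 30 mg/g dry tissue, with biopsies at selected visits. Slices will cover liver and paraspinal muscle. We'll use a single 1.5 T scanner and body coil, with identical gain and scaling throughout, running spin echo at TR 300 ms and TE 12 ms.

Best answer: Notice that your instrument's scale is already held steady. People tend to normalise anyway, but when there is little shared variation to remove, a reference mostly supplies its own. Urine testing shows how a divisor can invent change: divide a constant background signal by the urine's concentration, and it seems to surge after the volunteer drinks.

The customary divisor for you would be muscle. Its differences between visits would show up as spurts and pauses in iron accumulation, making the supplement's real effect harder to estimate.

Under your conditions, with stable settings, short TR and iron below about 34 mg/g, liver/muscle can be noisier than liver alone. Weak muscle signal at short TR is a plausible, unproven reason. The reference pays off only at TR 1200 ms, and not by much. The evidence is thin, so trust the direction more than the size.

Use the plain mean, S, of roughly 10 × 10 mm of liver away from vessels. Fit ln(biopsy iron) = a + b × S with a random effect for pig, and read off iron as exp(a + b × S). Validate against the ratio on withheld pigs, and scan a phantom throughout to confirm that the scale holds.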